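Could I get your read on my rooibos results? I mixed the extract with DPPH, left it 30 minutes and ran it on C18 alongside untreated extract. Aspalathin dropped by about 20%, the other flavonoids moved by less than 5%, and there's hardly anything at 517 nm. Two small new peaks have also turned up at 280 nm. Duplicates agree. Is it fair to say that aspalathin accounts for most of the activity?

Probably, but what you've shown is that aspalathin is the most reactive of the flavonoids you measured. Its share of the total also depends on its abundance, and on polymeric material that gives no distinct peaks. The new peaks are probably oxidation products.

The empty 517 nm trace may mean that the DPPH ran out, but a water-rich or acidic gradient can also consume it, so inject DPPH alone at the same concentration. If that gives a good peak, it did run out. Slower antioxidants may have missed their chance, so repeat with two, five and ten times as much DPPH, diluting the untreated extract to match. If not, measure the leftover DPPH in a spectrophotometer.

To support "most", quantify the aspalathin, then compare the extract with pure aspalathin at the matching concentration, both diluted so that DPPH remains in excess. If the standard gives well over half the extract's Trolox equivalents, your claim is fair.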